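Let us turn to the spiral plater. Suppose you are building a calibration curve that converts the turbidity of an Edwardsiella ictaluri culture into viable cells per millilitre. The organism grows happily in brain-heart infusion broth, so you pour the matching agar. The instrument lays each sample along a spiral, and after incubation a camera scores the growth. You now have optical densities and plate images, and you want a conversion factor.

Each image records a gradient of crowding, because the stylus deposits less liquid as it travels outward. The software assumes that a cell grows equally well anywhere along that track.

On ordinary brain-heart infusion agar, this organism may break that assumption. You can get patches near the centre and little farther out, leaving counts unreadable or too low. We suspect that crowded cells jointly remove peroxide that lone cells cannot handle.

So put bovine liver catalase in every counting plate, at 100 U/mL. Cool the autoclaved agar to 45–50 °C, then mix in freshly dissolved, filter-sterilized enzyme. You need 100,000 units per litre, which is 25 mg of a 4,000 U/mg powder. Store the plates cold and dark. Incubate at 30 °C until counts stabilize, and divide separate colonies by the volume deposited in the counted region, correcting for dilution.

Any selective version also needs catalase, with nonselective catalase agar as its benchmark. The evidence comes from one strain, so begin by running yours on supplemented and unsupplemented plates.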